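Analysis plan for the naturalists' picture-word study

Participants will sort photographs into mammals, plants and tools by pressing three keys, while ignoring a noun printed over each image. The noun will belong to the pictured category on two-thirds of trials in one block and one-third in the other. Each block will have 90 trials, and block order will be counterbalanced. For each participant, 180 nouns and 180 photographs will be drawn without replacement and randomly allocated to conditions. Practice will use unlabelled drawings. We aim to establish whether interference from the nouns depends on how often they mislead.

The natural first choice is a multilevel model of correct response times with `congruency * block_type`, and it suits this design.

That model needs more care when a few words keep returning. In first blocks of three-colour keypress Stroop tasks, responses are quicker when a word requires the same key as at its last occurrence, and these matches favour congruent trials in mostly congruent blocks. Adjusting for them removes the block difference in interference there. Because results differ across laboratories, researchers with recurring words should check by fitting models with and without that term.

Our nouns are drawn without replacement, so each participant sees each noun once. No noun has an earlier occurrence or an earlier required key, and there is no such match to code.

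We will therefore exclude errors and trials immediately following errors, then fit the standard model with random effects for participants, nouns and photographs. We will report interference in each block and take the interaction, with its confidence interval, as our estimate of how interference depends on the frequency of misleading nouns.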